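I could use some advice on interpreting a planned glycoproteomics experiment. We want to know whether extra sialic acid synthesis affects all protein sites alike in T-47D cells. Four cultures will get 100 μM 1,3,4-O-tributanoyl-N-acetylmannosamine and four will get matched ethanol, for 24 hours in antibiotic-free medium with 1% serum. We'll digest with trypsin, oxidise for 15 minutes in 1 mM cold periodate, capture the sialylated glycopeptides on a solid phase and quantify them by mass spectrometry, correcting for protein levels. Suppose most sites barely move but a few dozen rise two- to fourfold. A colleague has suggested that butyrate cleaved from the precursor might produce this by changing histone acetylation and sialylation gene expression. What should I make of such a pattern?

Let's put a number on the butyrate first. With three butyrates per molecule, complete cleavage of 100 µM precursor gives at most 300 µM. Broad transcriptional effects usually take around a millimolar or more. Ours is released gradually, and butyrate made inside cells can diffuse out or be metabolised, so actual exposure should be lower still. We might get slight changes in acetylation, but to explain this pattern they would have to alter glycosylation enzymes enough to double or quadruple sialylation within a day. That seems unlikely, whereas this precursor readily enlarges the sialic acid pool. Our protein correction also handles changes in the abundance of the glycoproteins themselves.

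Now, do we need gene regulation to explain the selectivity? We don't, because sites differ in accessibility, available galactose acceptors and turnover. Only material made or recycled during those 24 hours can respond.

We should also consider what we capture. Mild periodate needs just one sialic acid to tether a peptide, so a site going from one to three may look unchanged. A site that was rarely sialylated has plenty of room to rise fourfold. That limits what a flat result means, but it doesn't create the increases.

We can therefore read the pattern as a site-selective response to increased sialic acid supply, with a subset of sites becoming sialylated more often. Butyrate is unlikely to be the main cause. A 300 µM sodium butyrate arm would answer your colleague directly, and I'd expect it not to reproduce the pattern.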